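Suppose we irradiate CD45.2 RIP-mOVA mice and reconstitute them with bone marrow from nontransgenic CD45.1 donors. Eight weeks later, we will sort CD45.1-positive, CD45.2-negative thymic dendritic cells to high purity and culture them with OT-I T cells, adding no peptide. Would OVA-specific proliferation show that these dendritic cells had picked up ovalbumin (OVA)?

Proliferation requires displayed OVA peptide, which comes from protein that a cell either made or acquired. Inferring acquisition therefore means eliminating synthesis.

In intact RIP-mOVA mice, that step fails, because ordinary RT-qPCR finds Ova RNA in medullary antigen-presenting subsets beyond mature epithelial cells, and this RNA might encode protein.

Synthesis, however, requires the gene. These CD45.1 cells descend from nontransgenic marrow, so they have no Ova gene to transcribe, and only acquisition remains. Run the coculture as planned, without a transcript survey, and read OVA-specific proliferation as presentation of antigen acquired from the host.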